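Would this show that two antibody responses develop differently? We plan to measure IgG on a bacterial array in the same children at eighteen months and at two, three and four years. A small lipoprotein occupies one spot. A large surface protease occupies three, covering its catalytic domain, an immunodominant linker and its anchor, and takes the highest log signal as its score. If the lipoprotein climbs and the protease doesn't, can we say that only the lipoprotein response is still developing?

Best answer: People will ask about maternal IgG, but that has essentially gone by eighteen months.

I'd look at how the two scores are built. One is a direct measurement, while the other is the winner of a contest. When a contestant starts far ahead and then stands still, the winning value records nothing of the others catching up.

Your linker could be that early winner, held level by biology or by the assay's upper limit. Responses to the catalytic domain and anchor might rise just as steeply as the lipoprotein response, and you would be describing a biological difference created by the scoring. I can't say that this protease does so, but finding the linker on top at every age wouldn't rule it out.

Find out whether the three fragments track one another. Calculate the three pairwise correlations over time for each child, average across pairs and children, and compare with fragmented proteins near background. Then view each fragment's age curve and raw intensities. If a flat linker is covering rises in the others, rescore with the mean of all three normalised log signals, keeping the linker in. The lipoprotein keeps its single value. That mean shows only two thirds of a rise shared by the other two fragments, so put the individual curves beside it before comparing slopes.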